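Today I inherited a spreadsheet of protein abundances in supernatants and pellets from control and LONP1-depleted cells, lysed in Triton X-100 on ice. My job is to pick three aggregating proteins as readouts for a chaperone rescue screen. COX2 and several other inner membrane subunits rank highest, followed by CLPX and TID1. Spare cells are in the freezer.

This ranking could have me screening for better membrane extraction. Membrane subunits can pellet from mild detergent yet be largely freed by sonication, whereas resistant matrix aggregates remain. Before choosing, I'll lyse the spare cells, sonicate half of each lysate in Triton on ice, and then spin all halves identically. I'll rerank by how much depletion raises pellet/(pellet + supernatant) after sonication, checking that CLPX stays insoluble and SOD2 and VDAC extract. Released candidates go on a separate sonication-sensitive list. No general correction factor exists, so each candidate needs its own comparison.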